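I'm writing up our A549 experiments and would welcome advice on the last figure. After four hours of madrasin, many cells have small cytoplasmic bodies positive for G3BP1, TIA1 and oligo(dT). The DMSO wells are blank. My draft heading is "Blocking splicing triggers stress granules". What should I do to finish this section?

Hold that heading and repeat both treatments with and without arsenite (0.25 mM, last 30 minutes), adding pladienolide B as an independent inhibitor. Blocking splicing actually suppresses canonical granules, and blank controls cannot expose that loss.

Your three stains also recognize other structures. Madrasin bodies lack eIF3b, eIF4B and RPS6, and persist despite cycloheximide (100 μg/ml, 30 minutes) or ISRIB pretreatment (5 μM, 3 hours). Few cell lines have been examined, so check those properties in yours beside arsenite granules. Meanwhile, describe the bodies as "stress-like granules".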